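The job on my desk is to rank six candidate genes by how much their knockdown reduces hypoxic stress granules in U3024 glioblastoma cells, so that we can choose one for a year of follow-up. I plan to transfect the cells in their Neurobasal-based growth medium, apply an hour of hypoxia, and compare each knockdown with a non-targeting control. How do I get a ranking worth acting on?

Most people would put the transfected plates straight into the chamber. But Neurobasal may block granules, and if my control has almost none, no knockdown can show a reduction. I could discard a good gene or end up ranking noise.

I need a strong baseline, and pyruvate-free DMEM provides one, with granules in about two thirds of U3024 cells after an hour below 1% oxygen. Dropping only pyruvate from our supplemented medium isn't a proven substitute, so I'll make the complete change.

Once knockdown has taken effect, every well, including normoxic controls, gets serum-free, high-glucose DMEM with glutamine and no pyruvate for an hour. Then I'll halve the volume, flush with nitrogen for ten minutes, and expose for one hour altogether. All wells must be fixed immediately. Granules can fade within 15–30 minutes in air, as they do in U251, so a well fixed late could pose as my best hit.

I'll score the percentage of cells with cytoplasmic foci positive for both TIAR and G3BP2, confirm that the non-targeting control responds, and rank the genes against that baseline.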